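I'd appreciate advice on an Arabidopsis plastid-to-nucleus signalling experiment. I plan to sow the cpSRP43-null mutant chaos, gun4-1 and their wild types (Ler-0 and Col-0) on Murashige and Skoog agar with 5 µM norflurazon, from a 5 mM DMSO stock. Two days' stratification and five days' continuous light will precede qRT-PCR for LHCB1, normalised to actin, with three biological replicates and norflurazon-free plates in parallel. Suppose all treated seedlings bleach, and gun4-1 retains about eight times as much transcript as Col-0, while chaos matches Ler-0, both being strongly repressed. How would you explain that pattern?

The obvious reading is that GUN4 is needed for full repression of LHCB1 when plastids are damaged, while cpSRP43 is dispensable. Norflurazon inhibits phytoene desaturase, depriving seedlings of protective carotenoids, so chloroplast development fails in the light and nuclear photosynthesis genes are turned down. Retaining transcript despite bleaching is the classic genomes uncoupled phenotype, and gun4-1 shows it.

Could the solvent produce that pattern? Diluting 5 mM stock to 5 µM leaves 0.1% DMSO, a routine level that Arabidopsis seedlings tolerate well. Every treated genotype receives the same amount, so it would have to raise LHCB1 about eightfold specifically in gun4-1, or selectively cancel a comparable defect in chaos. Neither is credible at that dose, particularly beside the profound effect of norflurazon. Bleaching in all lines also argues against gun4-1 simply escaping the herbicide, and comparing each mutant with its own wild type takes care of the accession difference.

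The straightforward interpretation therefore holds. GUN4 binds porphyrins and stimulates magnesium chelatase, at the point where tetrapyrrole synthesis divides between chlorophyll and haem. Impairing it alters that pathway and the signal reaching the nucleus, although your experiment does not identify the signalling molecule. The best-known job of cpSRP43 is to chaperone imported light-harvesting proteins and deliver them to the thylakoids. Losing it makes plants pale, but need not stop a damaged plastid from communicating its state.

Express each line's treated value relative to its norflurazon-free value to show the extent of repression. You can then conclude that gun4-1 partly uncouples LHCB1 expression from plastid condition, whereas chaos leaves this response intact. The gun4-1 result also shows that your assay could detect uncoupling, which makes the negative result for chaos informative.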